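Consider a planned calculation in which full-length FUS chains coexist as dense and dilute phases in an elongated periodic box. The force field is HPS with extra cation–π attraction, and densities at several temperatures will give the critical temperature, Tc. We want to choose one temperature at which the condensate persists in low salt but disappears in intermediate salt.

The coexisting densities, and hence Tc, follow from the interaction energy. Give its Debye–Hückel Coulomb part an adjustable weight:

U(χ) = U_HPS + U_cation–π + χU_DH.

Represent added salt by a decrease in χ at fixed low-salt screening length. Dissolution on crossing the critical point at temperature T then requires

Tc(χ_intermediate) < T < Tc(χ_low).

The natural choice is χ_low = 1. For FUS in this model, however, Tc(0) equals Tc(1) within statistical error, so even the largest possible decrease opens no usable interval for T. Choosing χ_low = 2 hardly helps, because Tc(2) also lies close to Tc(1).

The remaining input is empirical: Tc(4) ≈ 1.04 × Tc(1). For critical temperatures near 400 K, that 4% amounts to roughly 15 K, enough room to place a working temperature. This argument makes four a useful weight without showing it to be the physically correct one.

A model temperature of 400 K lies just under Tc(4), and the condensate dissolves there at χ = 2. We therefore take χ_low = 4, χ_intermediate = 2 and T = 400 K.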